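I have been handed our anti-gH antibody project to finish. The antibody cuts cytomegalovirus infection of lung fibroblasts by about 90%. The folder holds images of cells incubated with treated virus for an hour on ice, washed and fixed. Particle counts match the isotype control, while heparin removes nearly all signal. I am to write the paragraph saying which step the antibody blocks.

I can't write "post-attachment" yet. Ice may show mostly heparan sulfate tethering, which is all heparin validates. An inhibitor that looks inert there can still halve the particles retained at 37°C.

I'll add pretreated virus directly at 37°C for 20 minutes, switch to medium with the same treatment, and fix 100 minutes later. I'll count all particles per cell, then score penetration separately as the fraction of labeled capsids lacking envelope label. Fewer particles would suggest weakened stable attachment. Normal counts with a lower fraction would support blocked penetration.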